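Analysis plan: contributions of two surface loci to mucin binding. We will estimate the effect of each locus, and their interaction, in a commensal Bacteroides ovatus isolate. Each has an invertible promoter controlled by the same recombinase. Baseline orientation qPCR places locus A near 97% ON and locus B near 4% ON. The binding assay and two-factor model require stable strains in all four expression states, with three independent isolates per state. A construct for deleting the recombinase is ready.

Estimating the interaction requires A-OFF/B-ON, yet deletants inherit existing orientations, so only about one in a thousand would carry it, assuming independence. We will therefore give one confirmed deletant the recombinase on a replicating plasmid, which can remove the native bias. Evidence for this is narrow, so PCR must first show both orientations well represented at each promoter. We will then passage separate cultures without antibiotic, type sensitive clones, and confirm plasmid loss and stable orientations. Any missing state will be built by allelic exchange before binding is measured.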